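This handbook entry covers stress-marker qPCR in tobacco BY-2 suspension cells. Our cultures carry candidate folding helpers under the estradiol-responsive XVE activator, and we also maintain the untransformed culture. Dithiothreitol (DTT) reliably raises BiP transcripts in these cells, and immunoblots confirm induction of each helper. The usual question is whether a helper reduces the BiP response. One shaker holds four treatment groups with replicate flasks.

1. Reserve two groups for untransformed cells: DTT plus estradiol's solvent (A) and DTT plus estradiol (B). Estradiol can dampen unfolded protein response markers in MEcPP-accumulating Arabidopsis that lacks XVE. That may not carry over to DTT-treated tobacco, and this pair lets you find out.
2. Give transgenic cells the same treatments, solvent (C) and estradiol (D). Used alone, this pair cannot distinguish the helper from its inducer.
3. Postpone unstressed flasks, since the DTT response is established. You will need them later to measure induction over baseline.
4. Treat all flasks together with the smallest, briefest estradiol exposure that reliably induces the helper, to limit side effects.
5. Average Ct(reference) − Ct(BiP) within groups and calculate (D − C) − (B − A). This removes estradiol's contribution and leaves the helper's log2 effect.
6. Test the culture × estradiol interaction by two-way ANOVA on replicate values, and record its confidence interval. Equal decreases in both cultures provide no evidence that the helper acts.
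7. Compare A with C, because leaky expression or the insertion may alter BiP before induction.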